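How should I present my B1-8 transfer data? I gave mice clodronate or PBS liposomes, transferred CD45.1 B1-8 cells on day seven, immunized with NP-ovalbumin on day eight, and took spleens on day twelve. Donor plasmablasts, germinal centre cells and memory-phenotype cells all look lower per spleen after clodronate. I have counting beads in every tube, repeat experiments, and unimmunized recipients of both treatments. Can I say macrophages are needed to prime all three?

Cells per spleen is the usual readout, but it multiplies any specific defect by any change in the whole B cell population. Clodronate can leave that population severely reduced on day twelve. If donors share in a threefold loss, unaffected subsets look threefold lower.

Not every lab sees this, and the evidence is slim, so plot your own lymphocyte and B cell totals, including CD138-positive, CD19-low cells. If they dropped, give that its own panel and make your main readout 100 × donor subset events ÷ all B cell events per mouse. Use host B cells if CD45.1 cells are a sizeable fraction.

Because you transferred after depletion, inspect the unimmunized mice. Equal donor frequencies justify normalizing, whereas equal donor numbers despite host loss favour counts. If neither holds, divide responding counts by the corresponding treatment's mean unimmunized donor count.

Test log values, blocking by experiment, and plot individual mice. Claim a selective requirement only for subsets that fall both after normalization and as a percentage of donor cells.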